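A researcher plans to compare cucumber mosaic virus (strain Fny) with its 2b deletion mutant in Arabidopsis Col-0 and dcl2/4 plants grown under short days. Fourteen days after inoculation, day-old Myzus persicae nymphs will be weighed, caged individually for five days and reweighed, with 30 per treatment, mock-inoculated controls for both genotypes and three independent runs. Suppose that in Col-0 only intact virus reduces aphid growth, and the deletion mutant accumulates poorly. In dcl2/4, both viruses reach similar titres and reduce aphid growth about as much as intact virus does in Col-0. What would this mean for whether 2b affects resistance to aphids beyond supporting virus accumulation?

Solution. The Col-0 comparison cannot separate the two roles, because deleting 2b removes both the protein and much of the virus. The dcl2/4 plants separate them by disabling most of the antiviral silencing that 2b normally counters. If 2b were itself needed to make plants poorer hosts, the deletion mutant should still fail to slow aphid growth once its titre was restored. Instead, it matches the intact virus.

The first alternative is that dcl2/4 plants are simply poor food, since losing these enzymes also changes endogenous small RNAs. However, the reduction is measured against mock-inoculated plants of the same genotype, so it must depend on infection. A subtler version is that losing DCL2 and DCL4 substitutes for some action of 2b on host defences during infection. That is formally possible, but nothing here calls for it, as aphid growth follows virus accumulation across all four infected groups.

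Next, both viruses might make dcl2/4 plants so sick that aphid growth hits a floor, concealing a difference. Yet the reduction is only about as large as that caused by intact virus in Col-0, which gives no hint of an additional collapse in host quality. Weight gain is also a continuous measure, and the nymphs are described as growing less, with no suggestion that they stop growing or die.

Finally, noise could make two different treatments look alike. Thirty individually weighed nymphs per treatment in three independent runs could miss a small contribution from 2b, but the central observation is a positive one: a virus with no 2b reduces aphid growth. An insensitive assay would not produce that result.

But are the aphids growing slowly for the same reason in each group? A nymph can gain less weight because it is deterred from feeding or because what it eats is toxic, and a balance cannot tell these apart. Removing the dicers changes the small RNAs that 2b binds, so matching titres does not ensure that 2b behaves as usual. One virus could deter aphids in dcl2/4 while the other makes the plant toxic, with the same effect on weight.

The result would show that growth can fall without 2b in dcl2/4, while leaving a further effect of 2b open. To resolve it, the researcher should record phloem ingestion by electrical penetration graph and measure recovery after transfer to healthy plants, each against matching mocks. Reduced ingestion with recovery indicates deterrence, whereas normal ingestion without recovery indicates toxicity. The deciding comparison is which virus in dcl2/4 reproduces the pattern of intact virus in Col-0.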